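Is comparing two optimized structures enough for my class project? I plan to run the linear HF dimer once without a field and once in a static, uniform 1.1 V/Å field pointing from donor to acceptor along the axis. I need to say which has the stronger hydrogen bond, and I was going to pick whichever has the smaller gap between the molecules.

You'll need energies, because the gaps will be nearly equal. Past roughly 0.5 V/Å, this dimer becomes more strongly bound with almost no shortening.

Add two optimizations of a single HF molecule, one without a field and one with its dipole along your 1.1 V/Å field. For each condition, double the monomer energy and subtract the matching dimer energy. Don't mix conditions, or the monomers' own stabilization will pass for bonding. A donor stretch red shift can only back up the result. Hand in those two binding energies, with the larger identifying the stronger bond.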